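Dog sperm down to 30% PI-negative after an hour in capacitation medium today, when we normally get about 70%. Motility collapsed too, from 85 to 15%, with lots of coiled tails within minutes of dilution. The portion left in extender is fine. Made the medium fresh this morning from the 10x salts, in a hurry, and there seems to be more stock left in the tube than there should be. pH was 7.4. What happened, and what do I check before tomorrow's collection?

You almost certainly added too little 10x stock, making the medium hypotonic. Rapid tail coiling is classic osmotic swelling, and the leftover stock fits. A normal pH doesn't exclude it.

- Measure the osmolality of today's medium, expecting roughly 280 to 320 mOsm/kg if correctly made. Without an osmometer, compare its conductivity with a good batch.
- Remake it with 10 mL of fully dissolved stock per 100 mL final volume, ticking off each addition, and measure again. If it's still low, remake the stock.
- Test it on today's extended sperm for 15 minutes, then check motility and PI at an hour. If they die despite correct osmolality, try fresh water and BSA.

Discard today's run, and try a drop of tomorrow's ejaculate in the new medium before committing the rest.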